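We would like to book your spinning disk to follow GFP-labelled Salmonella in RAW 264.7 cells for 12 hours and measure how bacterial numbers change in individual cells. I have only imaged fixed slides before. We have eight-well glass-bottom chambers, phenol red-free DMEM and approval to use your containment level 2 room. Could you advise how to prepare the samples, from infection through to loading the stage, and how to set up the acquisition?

I'd infect in your chambers, remove extracellular bacteria with gentamicin, and image gently every 15 minutes. Book a short pilot first to set exposures.

- Seed about 20,000 to 30,000 cells per well the day before, so they stay separate enough to track.
- Add opsonised stationary phase bacteria at an MOI of about 10 for 30 minutes. Late log cultures tend to kill more macrophages.
- Wash three times, apply 50 to 100 µg/ml gentamicin for an hour, then wash again and switch to 10 µg/ml in phenol red-free DMEM with serum and glutamine.
- Prewarm the enclosure to 37°C for two hours to limit drift, with humidified 5% CO2. Bring the chamber in a sealed carrier, disinfect its exterior and let it settle on the stage for 30 minutes.
- Use a 40x or 60x objective, hardware autofocus and five to ten fields per well. Take brightfield and GFP stacks spanning 12 to 15 µm in 1 µm steps.
- Start with low 488 nm power and 50 to 100 ms exposures, leaving headroom as the signal grows.

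Clustered bacteria become hard to count, so measure background-subtracted GFP per cell from summed stacks, calibrated against single bacteria. Include an uninfected well for background, and an infected well imaged only at the start and end to reveal phototoxicity.

The low gentamicin dose stops Salmonella overrunning the medium, but macrophages gradually take it up. Whether that slows bacteria in vacuoles is uncertain, so compare growth with a well left drug-free after the kill, until extracellular bacteria appear there.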